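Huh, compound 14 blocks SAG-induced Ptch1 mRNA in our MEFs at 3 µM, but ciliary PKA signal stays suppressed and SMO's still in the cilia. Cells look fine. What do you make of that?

My best bet is that compound 14 acts downstream of SMO and PKA, or in parallel, most likely on GLI. Ciliary SMO alone wouldn't show that, because cyclopamine also leaves SMO in cilia, but continued PKA suppression suggests that SMO retains at least some activity.

I'd consider these explanations, in order:

1. It blocks GLI activation or function, through ciliary trafficking, release from SUFU, stability or transcriptional activity. Test it in Sufu-null MEFs, where continued inhibition places it at GLI or below. If it fails there, look for altered GLI2 accumulation at ciliary tips.
2. It inhibits transcription more broadly, which healthy-looking cells don't exclude. BET inhibitors, for example, suppress Hedgehog targets. Measure Gli1, a short-lived transcript such as Myc and an unrelated inducible gene, and check raw housekeeping Ct values.
3. The PKA readout is misleading. The compound could inhibit SMO while also lowering the signal through kinase inhibition or optical interference. Run compound alone and with forskolin, and image treated cells without the reporter or stain.
4. It inhibits SMO only partly, or the assays differ in timing. SMO that cannot drive transcription can still suppress a ciliary PKA reporter, as the W622A/R632A/R633A mutant can, though this may not hold in every system or for a drug. Transcription could also fall before PKA visibly recovers, so compare both readouts at the same time point and repeat with 100 nM and 1 µM SAG. A rightward shift in potency suggests competition at SMO.

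The quickest discriminator is one qPCR experiment in SAG-treated wild-type and untreated Sufu-null MEFs, with 0.1 to 10 µM compound for 24 hours in low serum. Include 1 µM vismodegib, which should work only in the wild type, and run the specificity transcripts on the same cDNA. Without Sufu-null cells, use SUFU knockdown or GLI2 overexpression.

Save parallel lysates for a GLI blot. If SAG still reduces GLI3 repressor with compound present, you have independent evidence that upstream signalling is intact. If repressor returns, revisit SMO and PKA with a BODIPY-cyclopamine competition assay. Confirm the effect with a fresh, purity-checked batch before chasing a target.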